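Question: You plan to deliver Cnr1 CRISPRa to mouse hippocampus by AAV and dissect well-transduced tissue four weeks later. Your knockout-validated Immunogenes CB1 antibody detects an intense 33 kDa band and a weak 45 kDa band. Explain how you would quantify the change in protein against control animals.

Model answer: The signal has distinguishable parts, and a bright, unchanging part can bury a response in a dim one. In inner-ear hair cells, for instance, calcium dye that is probably trapped in organelles keeps glowing and obscures a real fall in the cytosol. The intense band could do likewise here, falsely suggesting that activation failed.

With this antibody, the 45 kDa band can rise two- to fivefold in culture, and roughly twofold in hippocampus, while the 33 kDa band stays level. Knockout validation does not exclude this. I would designate the upper band as primary, determine linear exposures for each using diluted lysate, and report separate loading-normalised fold changes. Because other laboratories' results vary, I would check the pattern against the direction of mRNA change and a second antibody.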